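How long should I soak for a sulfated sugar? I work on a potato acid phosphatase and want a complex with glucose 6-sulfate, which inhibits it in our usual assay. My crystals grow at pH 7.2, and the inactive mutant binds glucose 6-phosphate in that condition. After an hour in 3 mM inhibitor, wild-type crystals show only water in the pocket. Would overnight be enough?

Test pH before time. A charged mimic can lose around a hundredfold in potency within two or three pH units, even where the true substrate still binds. Holding substrate constant, determine IC50 from 7.2 to well below your activity optimum. Transfer crystals to the most inhibitory pH they withstand, using fresh, concentrated buffer (say 0.6 M) and almost as much inhibitor as will dissolve. Keep all three unchanged during cryoprotection. Precedent is limited, but your curves will show whether this applies to your enzyme.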